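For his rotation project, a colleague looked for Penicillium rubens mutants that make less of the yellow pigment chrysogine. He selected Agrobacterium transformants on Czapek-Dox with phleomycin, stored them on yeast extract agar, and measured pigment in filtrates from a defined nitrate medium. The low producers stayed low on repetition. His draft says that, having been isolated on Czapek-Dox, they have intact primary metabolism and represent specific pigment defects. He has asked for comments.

The claim about primary metabolism needs its own experiment. Transformants that barely grow alone on Czapek-Dox can still be picked from it after co-cultivation. Feeding by neighboring hyphae and bacteria is a plausible but unverified reason. Yeast extract would keep these strains alive, and the pigment assay would flag nearly all of them, making a rare class prominent. Repeating the assay merely repeats the starvation.

I would ask him to purify each hit from one spore on rich agar and exclude bacterial contamination. He should inoculate equal counts of washed spores onto individual plates of rich agar, plain Czapek-Dox and assay medium, treating the parent identically. At a week, he should score density as well as diameter, since starving colonies can spread thinly.

Where only rich agar supports good growth, he should test ammonium, other carbon sources, and pooled then single amino acids, vitamins and nucleobases. Recovery of both mycelial mass and pigment in supplemented broth would indicate an indirect effect.

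The revised draft should count nutritional, general and pigment-specific defects separately, with gene claims awaiting complementation.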